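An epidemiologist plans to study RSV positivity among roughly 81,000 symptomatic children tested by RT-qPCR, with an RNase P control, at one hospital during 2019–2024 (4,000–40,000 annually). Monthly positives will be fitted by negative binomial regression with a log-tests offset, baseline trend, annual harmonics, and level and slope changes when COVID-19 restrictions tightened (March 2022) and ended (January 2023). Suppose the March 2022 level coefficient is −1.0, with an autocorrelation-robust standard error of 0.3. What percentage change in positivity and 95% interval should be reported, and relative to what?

Consider what the virus goes through before it becomes a count. It leaves a child's airway on a swab, sits in transport medium and may wait hours for extraction. It can lose infectivity during that wait, but its RNA remains wrapped in nucleoprotein, and lysis buffer then inactivates nucleases. RT-qPCR needs only a short intact stretch. For handling to explain this coefficient, nearly two thirds of previously detectable infections would suddenly have to be missed. Ordinary delays are unlikely to do that, and RNase P guards against grossly inadequate samples.

Once counted, that positive joins months of very different sizes, so you might wonder whether the variance assumption drives the result. A negative binomial model weights large and small months more evenly than a Poisson model, which can move the estimate. Reversing its direction, however, would require a shift of a whole log unit, over three standard errors. Even the quietest year averages more than 300 tests a month, and the offset accounts for volume, so nothing here suggests such a reversal.

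The offset makes the exponentiated coefficient a ratio of positives per test. That ratio is exp(−1.0) = 0.368. The log-scale interval is −1.0 ± 1.96 × 0.3, or −1.588 to −0.412, giving ratios of 0.204 to 0.662.

You should report an immediate 63% reduction in RSV positivity (95% confidence interval, 34% to 80% reduction), relative to the positivity expected in March 2022 had the earlier trend and seasonal pattern continued. This assumes the usual coding, with the slope-change term at zero that month. It is a relative change among tested symptomatic children, rather than a percentage-point drop or a change in population incidence, and comparisons for later months must also include the slope change.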